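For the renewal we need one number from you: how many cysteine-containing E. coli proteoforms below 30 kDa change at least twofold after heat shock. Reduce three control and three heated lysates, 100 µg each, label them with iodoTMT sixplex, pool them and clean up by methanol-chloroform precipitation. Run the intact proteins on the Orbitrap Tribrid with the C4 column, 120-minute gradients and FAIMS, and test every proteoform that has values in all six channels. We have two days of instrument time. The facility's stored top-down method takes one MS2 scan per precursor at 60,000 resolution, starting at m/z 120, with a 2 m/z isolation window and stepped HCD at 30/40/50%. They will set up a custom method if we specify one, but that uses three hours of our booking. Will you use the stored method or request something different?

The stored method starts low enough to record reporters at m/z 126 to 131, and 60,000 resolution easily separates them. Co-isolation can compress ratios, but a 2 m/z window with FAIMS is already a reasonable defence, and narrowing it would cost signal. Neither point justifies a change.

Reporter yield worries me more. IodoTMT labels only cysteines, typically about 1% of E. coli residues, so a 15 kDa protein may carry just one or two tags, where amine labelling would give it around ten. Cleavage of those tags competes with about 135 backbone bonds, compared with a dozen or so in a peptide, and the resulting signal is split six ways. Stepping through 30/40/50% should give sequence fragments, but only about a third of the ions get the highest energy, and even that may release reporters poorly. Raising the energy throughout would risk destroying the fragments needed for identification.

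That matters because you require all six channels. A proteoform that rises fourfold puts only one fifteenth of its reporter signal in each control channel, so the responders you want to count are especially liable to drop out. The run could identify plenty of proteoforms and still give a misleadingly small number.

A separate reporter scan resolves the conflict. Setup takes three of 48 hours, about 6%, or roughly one injection. The larger cost is that two scans could halve the precursors sampled per run. However, the reporter scan can be shorter, there is still room for around fifteen injections across FAIMS voltages, and an identification without reporters adds nothing to your count.

I'll request a custom method with two MS2 scans per precursor, one at high HCD energy, around 80%, for reporters and one at moderate energy for identification. I'll check six-channel completeness on the first injection and adjust that starting energy if needed. I'm fairly confident this is the better choice, though the size of the gain is uncertain.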